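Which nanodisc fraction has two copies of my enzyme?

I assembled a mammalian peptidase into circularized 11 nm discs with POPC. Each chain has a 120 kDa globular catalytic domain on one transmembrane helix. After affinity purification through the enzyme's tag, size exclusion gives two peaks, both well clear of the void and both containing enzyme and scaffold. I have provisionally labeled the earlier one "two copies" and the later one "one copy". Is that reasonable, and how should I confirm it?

Yes, that is the right working assignment for your enzyme.

The order becomes doubtful when a protein occupies much of the bilayer and has little bulk outside it. Because a circularized belt caps the perimeter, a second copy then replaces a lot of lipid. The resulting compact disc can elute after the one-copy disc, or even with one-copy discs made from a smaller scaffold. Your enzyme has just one helix in the membrane and 120 kDa outside it, so you can proceed normally.

1. Check the space available. An 11 nm disc holds a bilayer about 9 nm across. Two helices, each a little over 1 nm wide, fit easily without forcing it into an oval.

2. Estimate the lipid count with N = 2(A − nP)/a. The area inside the belt, A, is about 64 nm², n is the number of copies, the helix footprint P is roughly 1.5 nm², and a is about 0.6 nm² per lipid. That gives about 208 lipids with one copy and 203 with two.

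3. Weigh the loss against the gain. The second enzyme removes around 4 kDa of lipid while adding a 120 kDa domain that projects into solution. The particle should become larger and elute earlier, as you assumed.

4. Pool the peaks separately, leaving out the overlap. Run each on a gel beside known amounts of enzyme and scaffold, and convert band intensities to moles. Each disc has two scaffold molecules, so copy number is twice the enzyme-to-scaffold molar ratio. Expect a ratio near 1 for the earlier peak and 0.5 for the later one.

5. For direct confirmation, count catalytic domains in cryo-EM class averages from each pool. Inspect the raw images too, since flexible domains can blur on averaging and discs stuck together also elute early.

Keep your labels unless those checks contradict them.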